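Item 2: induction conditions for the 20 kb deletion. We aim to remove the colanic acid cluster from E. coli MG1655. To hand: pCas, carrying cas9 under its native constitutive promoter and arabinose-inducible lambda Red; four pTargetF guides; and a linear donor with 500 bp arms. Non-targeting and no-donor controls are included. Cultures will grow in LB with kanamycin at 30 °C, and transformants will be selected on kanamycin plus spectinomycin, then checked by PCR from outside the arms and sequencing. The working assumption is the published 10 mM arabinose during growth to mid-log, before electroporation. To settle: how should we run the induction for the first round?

The 10 mM figure is the part I could be tempted to adjust. Arabinose induction of lambda Red is often run in strains that cannot metabolise the sugar, so the dose stays put, whereas MG1655 can eat it. That would matter if I were borrowing a low dose from one of those strains. But the pCas and pTargetF system was built for ordinary K-12 editing, MG1655 included, in LB at 30 °C. The host, medium, temperature and promoter here are the ones the dose is meant for. Besides, 10 mM is about 1.5 grams per litre, which a culture living largely on amino acids is unlikely to exhaust by mid-log. No glucose is being added, so catabolite repression gives me no reason to change it either.

Does a 20 kb deletion ask more of the induction than a small edit? It may give fewer correct colonies, since the cut can lie far from one or both homology arms. Still, Red has the same job of protecting a linear donor and recombining its ends, and 500 bp arms are generous. More arabinose at an already strongly inducing concentration is unlikely to help. Four guides give reasonable cover against a poor cutter or an awkward position, and colanic acid is dispensable in LB, so successful recombinants should grow.

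Timing could matter because Cas9 is constitutive, and cutting before Red is present would simply kill the cells. Here, though, Cas9 has no chromosomal guide until pTargetF arrives with the donor, by which point Red has accumulated. The order is right.

If the round disappoints, the existing controls will help explain why. The non-targeting guide shows whether the cells were competent, and the no-donor plates show killing and escape. Outside PCR and sequencing will distinguish real deletions from survivors. A preliminary titration would take about as long as attempting the edit, which needs only one correct clone.

I would run the induction as written, with 10 mM arabinose during growth at 30 °C to mid-log, then wash and electroporate.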